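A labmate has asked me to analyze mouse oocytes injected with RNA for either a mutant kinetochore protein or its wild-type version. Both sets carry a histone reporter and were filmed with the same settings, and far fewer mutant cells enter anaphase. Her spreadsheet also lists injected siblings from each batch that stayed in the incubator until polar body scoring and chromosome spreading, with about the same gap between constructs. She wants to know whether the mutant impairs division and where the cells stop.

I would hesitate to blame a construct if its effect had only ever appeared on the microscope. A manipulation can make oocytes more susceptible to imaging, and then identically filmed controls do not remove the artifact. Here, though, the siblings were never filmed and show a deficit of similar size, backed by spreads. The defect occurs without imaging, so I need no additional groups and can do the ordinary analysis.

For each batch, I will count the fraction entering anaphase by a common cutoff and subtract the mutant value from the wild-type value. I will check that the batches agree and report the overall difference with a confidence interval that respects the batch structure. The incubator counts will go beside it.

To locate the block, I will mark germinal vesicle breakdown, chromosome alignment and anaphase onset in each movie, and tabulate the last stage reached. Any segregation measurements will be labeled as describing only the cells that divided. I can tell her that the mutant impairs division relative to the wild-type construct.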